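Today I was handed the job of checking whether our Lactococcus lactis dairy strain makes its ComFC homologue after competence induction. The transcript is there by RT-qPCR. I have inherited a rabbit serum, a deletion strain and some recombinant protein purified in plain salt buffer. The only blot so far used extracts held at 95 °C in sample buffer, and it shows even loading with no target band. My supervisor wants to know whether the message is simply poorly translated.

Every extract on that blot was boiled, and ComFC is membrane-associated. Heat in SDS can make such a protein undetectable even when it is compact and purifies without detergent. Even loading only tells me that other proteins survived, so I cannot infer anything about translation yet.

I will sonicate fresh induced cells of both strains on ice with protease inhibitors, since heat will no longer handle lysis or proteases for me. After adding reducing Laemmli buffer, I will divide each extract between 10–15 minutes on the bench and 5 minutes at 95 °C. Equal amounts will go straight onto one gel, with recombinant protein treated both ways.

I am looking for a band that the deletion lacks, even if it runs at an odd size. If it appears only unheated, the old result was a false negative. Support for this effect is slim and my homologue may differ, so I will keep whichever treatment works best. Two blanks would send me to an unboiled membrane fraction and a spiked detection limit before I write "not detected."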